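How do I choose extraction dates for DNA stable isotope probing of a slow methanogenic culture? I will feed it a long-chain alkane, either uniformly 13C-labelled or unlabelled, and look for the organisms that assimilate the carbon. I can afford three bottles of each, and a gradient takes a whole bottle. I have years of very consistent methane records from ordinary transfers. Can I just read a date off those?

Those records predict only your controls. Harvest at equal conversion, and be prepared for the labelled bottles to get there much later.

On fully labelled hexadecane, methanogenic cultures can need roughly one and a half times as long as usual, which the familiar isotope effect of a few percent would never suggest. A single date can therefore leave you short of labelled DNA while comparing an early community with a mature one.

1. Choose a target conversion and find the time, T, that ordinary transfers take to reach it. Reserve up to about 2T for the labelled bottles, and include substrate-free blanks.

2. Track methane if you possibly can. Subtract the blank and divide by the theoretical yield, which for hexadecane is 12.25 moles per mole. Harvest each treatment when its own value reaches the target.

3. If you must commit to dates, give up same-day replication. Take one control each at 0.9T, T and 1.15T. Spread the labelled bottles later and more widely, at 1.05T, 1.4T and 1.7T. The earliest protects you if there turns out to be no delay.

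4. Before extracting any bottle, measure its methane or remaining alkane. Give each labelled bottle the control closest to it in conversion, whatever their ages.

5. Accept a candidate degrader only if it is enriched in the heavy fractions relative to that control. Be careful with bottles that have plateaued, because cross-feeding passes label to other organisms.

The evidence is thin and comes from hexadecane, and nobody knows the cause. Treat a delay as a likely risk with long-chain alkanes, without assuming it for other substrates such as toluene. The multipliers are only planning judgements, so use your own labelled timings when you have them. If your two curves coincide, a common date is fine.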